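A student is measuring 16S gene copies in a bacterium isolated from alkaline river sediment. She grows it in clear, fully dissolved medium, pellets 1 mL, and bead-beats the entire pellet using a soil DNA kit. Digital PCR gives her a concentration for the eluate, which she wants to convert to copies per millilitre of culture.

A volume V holding N copies per mL supplies NV copies. If a fraction r reaches E µL of eluate, its concentration is c = rNV/E, so N = cE/(rV).

Sediment in the bead tube can lower r enough to justify separating cells first, although laboratories' results vary and each matrix needs checking with whole-cell spikes. This culture grew in fully dissolved medium, so there are no particles to remove. She should extract as usual and report cE/V as recovered copies per mL, dividing by r only if she has measured it.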